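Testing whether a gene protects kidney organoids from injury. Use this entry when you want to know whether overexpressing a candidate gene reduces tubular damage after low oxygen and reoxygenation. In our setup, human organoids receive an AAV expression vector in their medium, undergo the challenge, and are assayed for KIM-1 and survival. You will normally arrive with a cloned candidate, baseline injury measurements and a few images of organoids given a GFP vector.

The usual approach is to package the gene in whichever AAV is familiar and proceed to the challenge. With AAV2 or AAV9, most renal cells may never express it, so a protective gene can look useless.

1. Pilot AAV6 against AAV2 with the same reporter and a vector-free control. This matters most, because AAV6 can turn sparse labelling into widespread labelling without smaller organoids or longer incubation.
2. Count dissociated siblings so that doses are comparable. Stock volume in mL is cells × 100,000 genomes per cell ÷ genomes per mL.
3. Dose intact organoids singly in low-adhesion wells, keeping their surfaces exposed.
4. At 72 hours, quantify positive live single cells by flow, gating on the control. AAV6's advantage in organoids rests on limited imaging and needs confirming.
5. Stain sections with LTL and PODXL, since surface brightness can hide missed proximal tubules and podocytes.
6. Confirm expression of the real gene in the winning capsid. Choose the lowest sufficient dose that spares viability and leaves KIM-1 at baseline, because vector injury would confound the assay.
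7. Challenge alongside a dose-matched control vector to isolate the gene's effect.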